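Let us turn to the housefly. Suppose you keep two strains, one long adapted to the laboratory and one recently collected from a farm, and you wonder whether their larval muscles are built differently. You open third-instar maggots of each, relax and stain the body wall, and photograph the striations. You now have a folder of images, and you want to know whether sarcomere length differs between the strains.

Before you average anything, ask how big those maggots were. In Drosophila, larger larvae have longer sarcomeres, even within one instar. If houseflies behave likewise, two strain means might tell you only which strain grew more. The error is about the slope of sarcomere length on fibre length, multiplied by the strains' difference in mean fibre length.

So find one muscle you can recognise in every animal, pin each preparation alike, and measure that muscle's whole span along with its sarcomeres. Plot the two for each strain. You need that plot, because the relationship is a correlation from another species, and even there laboratories disagree.

Next, choose a band of fibre lengths that both strains share, fix it before the main comparison, and compare one mean per maggot within it. Fruit fly workers have used 400–500 µm, but you must establish your own band. If there is hardly any overlap, go and collect better-matched maggots.

Watch shape and movement too. In Drosophila, the Tubby body-shape marker shortens sarcomeres, while silencing a muscle lengthens them. A squat or sluggish strain might therefore differ for indirect reasons.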